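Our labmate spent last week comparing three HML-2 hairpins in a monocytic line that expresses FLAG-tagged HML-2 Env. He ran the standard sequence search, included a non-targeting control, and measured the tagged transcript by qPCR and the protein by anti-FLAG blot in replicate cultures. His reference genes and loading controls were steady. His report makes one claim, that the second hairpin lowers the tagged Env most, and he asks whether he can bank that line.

He can bank it. When an interferon or inflammatory phenotype is credited to one retroviral family, other expressed families need measuring, because they may have fallen with it and contributed to the effect. His claim, however, concerns only the target's own product, which he measured directly through its tag. There is no downstream phenotype for another family to explain. The usual comparison with the non-targeting control, normalized to reference genes and protein loading, is enough to rank the hairpins, and the report can stand as written.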